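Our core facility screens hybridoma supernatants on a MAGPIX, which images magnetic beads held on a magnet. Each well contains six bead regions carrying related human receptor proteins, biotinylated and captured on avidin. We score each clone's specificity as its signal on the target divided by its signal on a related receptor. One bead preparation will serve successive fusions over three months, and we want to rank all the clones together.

Each signal is roughly antibody binding × accessible antigen × a shared assay gain. Dividing two signals cancels the gain but leaves the ratio of accessible antigens. Weeks of refrigeration can shift those differently, upward or downward, particularly for biotinylated proteins, making rank depend on screening date. Every fusion therefore needs beads in the same condition. Since coupled beads generally tolerate one freeze-thaw in standard storage buffer, freeze one-run portions at −80°C directly after preparation and thaw each only once. Evidence beyond viral antigens is lacking, so compare frozen and refrigerated portions after a day, then chart control antibodies for every receptor.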